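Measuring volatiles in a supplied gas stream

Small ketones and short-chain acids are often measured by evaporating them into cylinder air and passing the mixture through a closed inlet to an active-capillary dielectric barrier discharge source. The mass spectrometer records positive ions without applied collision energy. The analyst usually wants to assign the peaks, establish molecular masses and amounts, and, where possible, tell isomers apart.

First establish how much water reaches the source. At a few ppm, this normally soft technique can fragment small ketones almost completely, and total ion current can drop more than tenfold. NO⁺ and O₂⁺• are present, but predicting mainly adducts or electron-ionisation patterns is misleading. Proton transfer can remain the main route, driven by an ion at m/z 29, probably N₂H⁺.

The energy released is PA(analyte) − PA(B), where PA is proton affinity and BH⁺ is the reagent. Small ketones have values of about 810–840 kJ/mol, nitrogen 494 and water 691. Thus N₂H⁺ releases roughly 320–350 kJ/mol, against 120–150 for H₃O⁺. Dry scans consequently resemble collision-induced dissociation (CID) spectra of MH⁺. Straight-chain C5–C7 methyl ketones give 45, joined by 55 for C6–C7. Branched isomers may favour 59, 41 or 43, while acids retain more MH⁺.

1. Record a blank from about m/z 10. Ions at 29, 30 and 32 indicate dry chemistry, and 37 with 55 indicates water clusters. In samples, 55 may also be a fragment.
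2. For masses and amounts, bubble about three quarters of the inlet flow through pure water. Equilibrate for at least eight minutes, keep humidity constant and use MH⁺ and its hydrate.
3. For isomers, return to dry gas at unchanged source settings and let the reagent ions stabilise. Accept lower sensitivity and keep separate references for each mode.
4. Compare dry scans with CID of MH⁺ made in humid gas, starting near 20 V in argon. Shared major fragments and a weak McLafferty ion at 58 support dissociative protonation.
5. React m/z 29 with CO₂ in the collision cell at zero collision energy. CO₂ (PA 541) takes a proton from N₂H⁺ but not from HCO⁺ (PA of CO, 594). A product at 45 supports N₂H⁺ without excluding some HCO⁺.

The mechanism is inferred from few compounds on one instrument, and some fragments probably form otherwise. Recheck with standards for other classes, intermediate humidity or different voltages.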